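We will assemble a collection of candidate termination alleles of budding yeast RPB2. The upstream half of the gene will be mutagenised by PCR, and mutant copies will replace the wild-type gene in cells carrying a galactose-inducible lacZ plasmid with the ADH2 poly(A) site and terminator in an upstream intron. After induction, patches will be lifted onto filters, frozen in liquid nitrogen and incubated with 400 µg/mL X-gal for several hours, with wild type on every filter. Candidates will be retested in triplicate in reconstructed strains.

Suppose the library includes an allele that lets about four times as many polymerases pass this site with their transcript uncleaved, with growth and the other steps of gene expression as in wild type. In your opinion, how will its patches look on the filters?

Let's follow a polymerase from the galactose-induced promoter into the intron. If the transcript is cleaved at the ADH2 poly(A) site, it ends before lacZ and makes no enzyme. If it stays uncleaved, the polymerase can continue, splicing removes the intron along with the poly(A) site, and we get translatable lacZ mRNA. Four times as many uncleaved transcripts should therefore give us roughly four times as much β-galactosidase.

We should ask whether the artificial arrangement could mislead us. Splicing competes with cleavage, so an allele that sped up splicing might also turn bluer. For this allele, though, the other expression steps are as in wild type, and the extra uncleaved transcripts are given. To hide the effect, their yield of enzyme would have to fall about fourfold, and we have no reason to expect that. The concern applies to interpreting unknown hits, which we can check at endogenous ADH2.

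Could several hours in X-gal make everything equally dark? Wild type would have to approach the visual ceiling, but a functional terminator lets only a small fraction of transcripts through. We expect some background blue with room above it, and wild type on each filter lets us judge the contrast as colour develops.

So we expect normally growing patches that turn blue sooner and look clearly darker blue than the paler wild-type patches on the same filter, and that do so again in the reconstructed strains. The colour need not look exactly four times as intense, because the filter assay is only semiquantitative.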